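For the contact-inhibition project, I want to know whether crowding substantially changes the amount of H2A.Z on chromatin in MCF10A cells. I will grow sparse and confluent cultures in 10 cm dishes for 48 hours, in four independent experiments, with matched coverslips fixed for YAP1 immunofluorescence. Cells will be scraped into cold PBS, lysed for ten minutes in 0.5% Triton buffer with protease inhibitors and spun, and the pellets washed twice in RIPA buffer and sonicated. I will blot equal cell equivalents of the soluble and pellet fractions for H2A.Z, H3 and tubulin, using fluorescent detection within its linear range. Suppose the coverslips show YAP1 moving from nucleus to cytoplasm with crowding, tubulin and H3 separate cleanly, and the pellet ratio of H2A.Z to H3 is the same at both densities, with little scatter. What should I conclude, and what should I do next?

A flat ratio is only informative if the cultures really differed and the preparation treated them alike. YAP1 leaving the nucleus tells me that the cells responded to crowding. Coverslips are not plastic dishes, but with matched densities and visibly confluent dishes, I doubt that the harvested cells were in a different state.

My sparse cultures will also contain more replicating cells, and therefore more chromatin per cell. That would distort a comparison based on cell equivalents alone, but H3 in the same lane corrects for it, as it does for uneven pellet recovery. Saturation could flatten a real difference, except that I am working within the linear range.

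Confluent dishes may put more material into the same volume of buffer, so extraction could be less thorough. Clean separation of tubulin and H3 at both densities argues against that. The RIPA washes might remove some loosely bound H2A.Z unseen, but nucleosomal histones should largely survive them, and those are what I care about. To conceal a large change, unequal losses would have to cancel it almost exactly in four independent experiments, which seems unlikely.

The real limit is that the blot averages over the genome. H2A.Z could leave a few hundred promoters, including YAP1 targets, without noticeably moving the total. That possibility is a separate question, and this result provides no evidence for it.

I will conclude that, at 48 hours, crowding sufficient to relocate YAP1 does not substantially change the amount of stably bound H2A.Z relative to H3. I will record the confluent-to-sparse ratio with its confidence interval, to show how large a change I can exclude, and move on with the project without repeating or modifying the fractionation.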